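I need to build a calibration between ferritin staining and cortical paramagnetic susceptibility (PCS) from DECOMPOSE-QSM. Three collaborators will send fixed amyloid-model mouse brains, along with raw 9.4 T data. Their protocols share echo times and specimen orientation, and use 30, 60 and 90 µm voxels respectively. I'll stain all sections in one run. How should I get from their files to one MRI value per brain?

I'd be putting model outputs from several spatial scales on a single axis. Where small inclusions oppose other sources nearby, how much a model attributes to each can depend on how well it sees the inclusions. Values with the same units then aren't interchangeable.

The inclusions here are plaques, generally below 70 µm and mostly diamagnetic. Although ferritin is my interest, their dilution and poorly captured fields probably affect the paramagnetic estimate too. The 90 µm brains would sit too high for their staining, and I might invoke iron that the stain misses.

The direction is something I have to know rather than deduce: from 30 to 90 µm, mean cortical PCS grows even as diamagnetic magnitude declines. So I'll bring every dataset to 90 µm by cropping k-space, leaving each field of view alone. Only then will I unwrap, remove background, invert each echo and decompose, using one set of kernel dimensions in millimetres. I'll average over matched cortex, omitting vessels and artifacts. Processing the finest scans at all three sizes will give me the size of the shift, and I'll label the calibration as applying to 90 µm only.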